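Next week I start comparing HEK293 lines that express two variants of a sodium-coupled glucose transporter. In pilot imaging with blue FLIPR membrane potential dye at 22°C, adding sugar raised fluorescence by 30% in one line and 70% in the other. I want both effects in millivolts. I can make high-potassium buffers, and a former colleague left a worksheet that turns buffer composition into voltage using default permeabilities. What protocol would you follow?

Above all, obtain the dye's apparent charge, z, separately for each line and see whether it lies near −0.7. A smooth standard curve can be wrong by a factor of two in either direction, and z is your best warning without an electrode.

1. Take baseline fluorescence, F0, in 4 mM K⁺. Remove background from this and all later readings.
2. Switch to 14, 28, 56 and 112 mM K⁺, lowering Na⁺ equally and leaving dye and quencher unchanged. Give this slow dye about 30 seconds to settle at each plateau, F.
3. Make a Nernst plot of ln(F/F0) against ln(K/4), using only the steps above 10 mM. Check that it is straight, and do not force it through zero, since the relationship bends near resting K⁺. When K⁺ controls the potential, the gradient is |z|.
4. Go ahead if |z| is around 0.6–0.7. Stop if it falls well short of 0.6. Some HEK cultures depolarise far less than Nernst predicts, which can inflate your answers twofold or more. That calibration needs electrical confirmation first, ideally by perforated-patch voltage clamp with simultaneous imaging. If |z| reaches 1 or more, suspect that the voltage scale is compressed and your answers are too low.
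5. Calculate ΔV = (25.4 mV/|z|) × ln(F/F0), entering 1.3 or 1.7 for your pilot responses. Repeat the calibration for every preparation, and report changes rather than absolute potentials.

The worksheet presumably uses the Goldman-Hodgkin-Katz equation, which is reasonable with permeabilities measured in your own lines. Defaults that give Na⁺ and Cl⁻ too much weight squeeze the voltage scale and shrink every response. Refit any older results affected this way and recheck |z|. If the raw data are gone, multiply those voltage changes by their fitted |z|/0.7.

With K⁺-dominated cells, agreement with voltage clamp to about 10% is possible. Support for that figure is slim, so arrange a clamp check if your conclusion depends on a small difference between the variants.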